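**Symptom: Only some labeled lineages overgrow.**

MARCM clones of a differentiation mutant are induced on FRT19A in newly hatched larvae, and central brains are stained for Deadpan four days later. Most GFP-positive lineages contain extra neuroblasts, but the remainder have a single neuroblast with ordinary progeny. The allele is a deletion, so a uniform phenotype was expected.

**Possible cause:** The ordinary lineages may still be heterozygous. GFP also appears when a neuroblast and its descendants stop expressing an intact tub-GAL80, so fluorescence does not prove recombination.

**Remedy:** Stain for the deleted gene's product and genotype all clones with Deadpan hidden. Score overgrowth in verified mutants and list how many failed verification. Never drop a clone for looking normal. Divide neuroblast clones per lobe in matched, unheated siblings by the number per lobe after induction, counting empty lobes too. If this ratio approaches the unaffected fraction, the deletion may be fully penetrant.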